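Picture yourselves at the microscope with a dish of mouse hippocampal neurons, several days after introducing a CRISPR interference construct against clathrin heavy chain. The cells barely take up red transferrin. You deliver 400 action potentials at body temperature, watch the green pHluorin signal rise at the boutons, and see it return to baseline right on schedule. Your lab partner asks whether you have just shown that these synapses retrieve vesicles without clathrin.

You haven't yet, because the two processes need different amounts of clathrin. With about a quarter left, transferrin uptake is largely lost while retrieval is nearly normal. With about an eighth left, retrieval collapses. Neither warmth nor strong stimulation can be counted on to prevent that. Your positive control therefore fails well before the process you care about.

Here is what to do. First, and most importantly, follow depletion to at least 90% loss. Sample every day once you near 70%, since a few percentage points can change the answer.

Second, measure the protein each time. Subtract background from the somatic immunostaining and divide transfected cells by their untransfected neighbors. Let that ratio choose your endpoint, because timing varies between cultures.

Third, run both assays at those same times. Convert each pHluorin trace to (F − baseline)/(peak − baseline), since depletion also shrinks responses to long trains. Report the initial decay in percent per second. A time constant means little when a trace is almost flat.

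Fourth, plot uptake and retrieval against residual clathrin, and see where each falls. If retrieval never does, say only that it tolerates the depletion you reached. Put conflicting papers on this axis too, before proposing different pathways.

Fifth, challenge any block. Wild-type clathrin should rescue it, and other endocytic proteins should be unchanged. External acid should quench the lingering signal, showing that the reporter is still exposed to the bath rather than inside slowly acidifying compartments.

Keep the limits in mind. Deeper depletion also lasts longer, and rescue cannot exclude every indirect effect. This imaging neither resolves ultrafast endocytosis nor identifies the failing step, so a role in closing pores remains an inference at synapses. Finally, my thresholds rest on somatic staining in one preparation, and other labs' results are mixed. Check the curve in your own neurons.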